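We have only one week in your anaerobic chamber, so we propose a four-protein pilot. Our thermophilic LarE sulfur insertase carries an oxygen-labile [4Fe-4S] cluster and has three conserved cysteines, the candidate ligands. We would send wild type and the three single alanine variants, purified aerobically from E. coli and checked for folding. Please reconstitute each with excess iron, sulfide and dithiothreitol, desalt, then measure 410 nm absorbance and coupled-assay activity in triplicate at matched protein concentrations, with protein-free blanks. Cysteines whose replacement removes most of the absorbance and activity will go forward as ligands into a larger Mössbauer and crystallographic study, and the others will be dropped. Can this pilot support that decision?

Four proteins in triplicate should fit into a week. Cluster loss during aerobic purification is addressed by reducing and reconstituting anaerobically, and the folding checks guard against gross structural damage. The harder question is whether losing a true ligand must remove most of the absorbance.

A [4Fe-4S] cluster absorbs at roughly 15,000 M⁻¹ cm⁻¹ near 410 nm, so 50 µM fully loaded protein would read about 0.75. Other iron-sulfur species absorb comparably per iron, so just two adventitious irons per protein could supply about half that signal. Reconstitution in excess provides enough iron, and desalting removes neither protein-bound deposits nor large colloids. Protein-free blanks cannot correct for material that the protein itself binds or keeps suspended.

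A variant might also assemble a real cluster. It retains two candidate ligands, and millimolar dithiothreitol would outnumber the missing cysteine by tens to one, offering a substitute thiolate that could stay bound through desalting. A true ligand variant could therefore remain nearly as brown as wild type. Measuring iron and sulfide would not resolve this, since a rescued cluster could have normal stoichiometry.

Would activity protect the decision? A rescued cluster may well be inactive, but your rule requires both signals to fall, so that cysteine would still be dropped. Activity alone cannot assign ligands either, because a cysteine could be needed for catalysis without binding iron, while a rescued cluster might retain some function. With only three candidates for four irons, dropping one saves little and risks discarding a real ligand.

The pilot can set priorities, but it cannot support exclusion. I recommend running the week as proposed and carrying all three cysteines forward, with ligand assignment resting on the structure of cluster-loaded wild type, supported by Mössbauer spectroscopy.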